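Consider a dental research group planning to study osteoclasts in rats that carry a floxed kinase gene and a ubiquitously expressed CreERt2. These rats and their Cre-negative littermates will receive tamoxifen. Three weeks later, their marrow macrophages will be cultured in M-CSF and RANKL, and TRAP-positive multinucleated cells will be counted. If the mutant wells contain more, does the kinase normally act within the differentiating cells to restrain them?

An osteoclast count reflects both the cells that went into the well and what happened to them there. These cells will have spent three weeks in a mutant animal, which might prime or enrich precursors. In mice, body-wide deletion can raise the count even when the same deletion in cultured macrophages has no detectable effect. That is reason to check the rats.

Alongside the planned experiment, grow macrophages from floxed rats that have never received tamoxifen, with and without CreERt2. Divide each preparation between 4-hydroxytamoxifen and vehicle, allow recovery in fresh medium, and confirm gene loss by genomic qPCR or immunoblot. Then add RANKL, comparing each deleted group with identically treated Cre-negative cells.

An increase by both routes supports a role within the differentiating cells. If it appears only after deletion in the rat, report no detectable role from the macrophage stage onward. The kinase could still act within earlier progenitors, so pursue that result with mixed marrow chimeras or an early-acting, lineage-restricted Cre. Until the routes have been compared, describe a higher count as increased osteoclast-forming capacity of the marrow.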